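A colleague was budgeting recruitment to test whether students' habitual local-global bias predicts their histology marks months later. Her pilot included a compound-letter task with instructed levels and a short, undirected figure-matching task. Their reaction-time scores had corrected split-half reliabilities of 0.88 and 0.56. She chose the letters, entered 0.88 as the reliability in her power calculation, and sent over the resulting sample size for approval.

This sample will probably be less than half what she needs. Predicting later marks depends on lasting differences, and instructed-level bias retests at only 0.3-0.4 despite excellent split-halves. Undirected matching may retest near 0.7, and her 0.56 comes from too few trials to rule that out. She should multiply the hypothesized trait correlation by the square root of expected retest, then recalculate power. Switching to matching could roughly halve the corrected requirement, although it measures a different bias. Because its reaction-time advantage remains tentative, she should retest her pilot group before budgeting.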